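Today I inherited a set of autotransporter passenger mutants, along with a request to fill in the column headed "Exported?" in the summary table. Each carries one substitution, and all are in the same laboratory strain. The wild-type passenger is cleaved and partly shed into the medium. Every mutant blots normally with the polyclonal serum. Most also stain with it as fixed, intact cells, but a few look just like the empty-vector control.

If I simply type "no" for the dark ones, I may give export defects to proteins that are outside and working. The blot shows that the serum binds unfolded protein. Staining may rest on a few accessible epitopes, and one changed residue could hide them all. Support for that mechanism is limited, so I need direct checks. For now, stained mutants get "yes" and the rest get "not detected by this antibody".

Shaving comes first, since my serum will still work on those blots. I'll start with 20 µg/mL proteinase K and 10^9 unfixed cells/mL at 37°C, timed so that wild-type passenger disappears and a protease-sensitive periplasmic control stays. Then I'll stop digestion and blot beside untreated cells.

I'll also look for correctly cleaved passenger in filtered, precipitated medium, checking for lysis, and stain versions tagged far from the substitution, with expression verified and untagged and export-defective controls included.

Any sign of exposure earns "yes", though I'd prefer two. "No" requires all three tests to be negative, plus digestion once cells are permeabilized. Contradictions get "unresolved".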